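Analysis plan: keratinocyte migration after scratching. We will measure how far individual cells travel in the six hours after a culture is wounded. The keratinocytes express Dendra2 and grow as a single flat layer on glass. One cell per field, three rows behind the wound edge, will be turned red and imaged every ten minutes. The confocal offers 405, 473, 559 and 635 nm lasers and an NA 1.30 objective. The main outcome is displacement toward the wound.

Cells will be marked by conventional 405 nm conversion. That approach loses selectivity when other Dendra2-expressing cells lie above or below the target, because violet light converts protein throughout its illumination cone. Such samples call for primed conversion with combined blue and red light. Our cultures are one cell thick, so the cone meets only glass below the target and medium above it. Tighter axial confinement would offer no benefit.

We will draw a small region well inside each chosen cell and apply brief, low-power 405 nm scans. Spare cultures will establish the shortest exposure that remains detectable for six hours. An image taken with 559 nm excitation immediately afterward will confirm that adjacent cells remain unconverted, and fields failing this check will be excluded before tracking.

We will locate the red cell's centroid in each frame and project its net displacement onto the direction perpendicular to the wound edge. Cells that divide, die or leave the field will be reported separately. Displacements will be averaged within each dish, with independently prepared cultures serving as replicates.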